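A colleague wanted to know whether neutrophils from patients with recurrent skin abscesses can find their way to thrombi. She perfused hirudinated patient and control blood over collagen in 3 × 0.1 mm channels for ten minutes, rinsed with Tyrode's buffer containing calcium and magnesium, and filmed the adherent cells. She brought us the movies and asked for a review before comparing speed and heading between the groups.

Healthy neutrophils crawl upstream around thrombi while whole blood flows and the thrombi keep growing. After a rinse they slow and lose that preference, even with calcium and magnesium, probably because attractant release depends on arriving platelets. Her controls could therefore look defective, hiding any real difference in the patients.

She should repeat the experiment and film during blood perfusion. Blood under three hours old, labeled directly with 1 µM DiOC6 and 2 µg/mL Hoechst, should pass over fibrillar collagen coated at 0.2 mg/mL. Her channels need 30 µL/min for 100 s⁻¹, so 0.9 mL plus dead volume covers ten minutes of growth and twenty of recording without interruption.

She should then exclude rolling cells, outline thrombi at successive times, and measure speed, step angles to the flow and distance to the nearest thrombus edge. Before patients are judged, controls should head upstream and lie closer to thrombi than random tracks matched in number, length and speed. Evidence on rinsing is limited, so a separate rinsed channel would show how much it slows her cells.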